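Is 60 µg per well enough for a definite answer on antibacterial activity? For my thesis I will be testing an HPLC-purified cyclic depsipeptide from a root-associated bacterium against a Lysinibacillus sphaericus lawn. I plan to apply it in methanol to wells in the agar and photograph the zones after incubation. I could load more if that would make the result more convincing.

Dilute one stock across several orders of magnitude: 0.05, 0.5, 5, 50 and 100 µg per well, all in the same volume. Loading more will not settle it. One cyclic depsipeptide inhibits this species best around 5 µg and gives no zone at ten times that amount. The reason is unknown, as is whether yours will do likewise. If your zones get smaller as the dose climbs, test intermediate doses and report both ends of the active range. Do not write "inactive" in your thesis on the strength of high doses alone.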